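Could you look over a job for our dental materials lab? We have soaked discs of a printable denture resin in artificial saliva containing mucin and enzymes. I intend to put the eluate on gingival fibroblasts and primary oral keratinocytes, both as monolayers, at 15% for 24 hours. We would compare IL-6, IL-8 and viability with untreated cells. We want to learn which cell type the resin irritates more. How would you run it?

Start with saliva that has never touched resin, because it could create your cell-type difference by itself. Your recipe can raise both cytokines in fibroblasts, yet raise IL-8 and lower IL-6 in keratinocytes. Dropping the proteins is no guarantee: salts alone at 5–20% can lift keratinocyte IL-8 dose-dependently, up to roughly 15-fold, with viability intact.

1. Give each cell type 0, 1, 2.5, 5, 10 and 20% blank saliva. Read supernatants neat, 1:5 and 1:25.
2. Divide each blank by medium alone. Choose the highest percentage at which both cytokines, in both cell types, stay within limits preset from control variability.
3. If none qualifies, elute in culture medium or consider full-thickness tissue. Tissue tends to show no consistent IL-8 rise, but IL-6 can fall, so test 20–100% saliva apically against buffer and air-exposed controls.
4. Keep total saliva equal across resin doses. Compare the cell types using eluate divided by their own matched blank, and report concentrations and blank effects too.

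These patterns have little donor replication behind them. Use several donors, and confirm that a known inflammatory stimulus still works in your chosen vehicle.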